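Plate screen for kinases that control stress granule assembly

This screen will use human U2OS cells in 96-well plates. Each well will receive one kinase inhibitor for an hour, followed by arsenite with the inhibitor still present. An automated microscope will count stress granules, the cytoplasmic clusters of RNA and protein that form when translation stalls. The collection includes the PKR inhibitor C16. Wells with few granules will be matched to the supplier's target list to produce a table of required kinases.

1. Treat hits as compounds until their targets are confirmed. Kinases such as PKR promote granules by phosphorylating the translation factor eIF2α, yet in rat NRK-52E cells, 5 μM C16 blocks granules without reducing that phosphorylation. If U2OS cells respond similarly, the supplier's list would mislead you.
2. Replate each hit as vehicle, drug, arsenite and drug plus arsenite. Keep the screening doses and timing so the answer applies to your screen.
3. Measure phosphorylated eIF2α and score granules with endogenous YB-1. This matters most, because counts cannot show whether signaling fell.
4. Stain the nuclear protein HuR, which C16 shifts into the cytoplasm in NRK-52E cells. Divide mean nuclear by mean cytoplasmic intensity. A value below the matching drug-free well indicates relocation.
5. Where granules disappear but phosphorylation holds, reject reduced eIF2α signaling as the explanation, whatever HuR does. Try a lower dose that still inhibits the target first, although this is an unproven remedy.
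6. Deplete each candidate genetically, even where both readouts fall, because inhibitors can hit several kinases. Enter only confirmed kinases in the table.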